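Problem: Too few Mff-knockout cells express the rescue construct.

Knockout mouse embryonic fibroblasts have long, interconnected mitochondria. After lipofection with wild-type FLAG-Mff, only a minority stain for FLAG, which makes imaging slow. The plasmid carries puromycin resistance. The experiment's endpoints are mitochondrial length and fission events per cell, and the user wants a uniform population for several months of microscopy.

The usual first move is to select a stable wild-type line, and that is the right fix here.

Stable Mff lines need extra caution when the goal is to restore MAVS-dependent interferon induction. Limited evidence from fibroblasts indicates that the protein can become excessively phosphorylated at its AMPK site, leaving IFN-β low. That work calls for transient expression or the S146A mutant, with a phosphorylation blot. This experiment measures only length and fission, however, and phosphorylated Mff supports fission.

Transfect the knockout cells with wild-type Mff or empty vector. Select both with a puromycin dose taken from a kill curve, continuing until untransfected control cells have died. Confirm expression by blotting, and stain for FLAG to check uniformity and mitochondrial localization. Favor a population with expression near the parental level, since excess Mff can fragment the network. Image it alongside parental and empty-vector cells in the same medium, and score the images blind. If length and fission frequency return toward parental values, report that fission has been rescued.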